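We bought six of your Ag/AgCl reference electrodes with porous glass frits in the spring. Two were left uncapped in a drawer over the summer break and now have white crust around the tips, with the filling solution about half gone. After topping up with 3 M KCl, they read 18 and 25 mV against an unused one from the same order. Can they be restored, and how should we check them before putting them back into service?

Yes, they can probably be restored. The crust is dried KCl, and the offsets most likely reflect the wrong chloride concentration or a partly blocked frit. Topping up leaves the old salt inside, so the filling solution needs replacing completely.

- Empty each electrode and soak the tip in warm deionised water, around 40 to 50 °C, for an hour. Rinse inside until all crystals are gone, without touching the coated wire.
- Rinse twice with the specified filling solution, then refill. Check the label for the KCl concentration and whether it should be saturated with AgCl.
- Tap out any bubbles, especially just above the frit.
- Stand the electrodes in 3 M KCl for 24 to 48 hours to rewet the pores.

To check them, put each in a beaker of 3 M KCl with the unused electrode, let the temperatures equalise, and measure between them with a high impedance voltmeter or a pH meter in mV mode. A practical pass is within 5 mV, with less than 1 mV of drift over 30 minutes. Compare two of your good electrodes as well to confirm the benchmark, and repeat the next day.

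A noisy or slowly settling reading points to a blocked frit or trapped air, so repeat the soak and try gentle suction to draw solution through. A steady offset after refilling points to the AgCl coating, which should be uniformly dark. If it is patchy or shows bright silver and the wire is removable, rechloridise it as the anode in 0.1 M HCl at about 1 mA/cm² for 30 minutes, then equilibrate overnight. For potentiostat work, also run a familiar voltammogram, because a resistive frit can pass the voltage test yet cause oscillation.

Drying can crack porous glass. If one leaks rapidly or still fails after a second attempt, replace the frit or the electrode. Store them all upright with their tips in 3 M KCl, away from light, and reserve the unused one for future comparisons.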